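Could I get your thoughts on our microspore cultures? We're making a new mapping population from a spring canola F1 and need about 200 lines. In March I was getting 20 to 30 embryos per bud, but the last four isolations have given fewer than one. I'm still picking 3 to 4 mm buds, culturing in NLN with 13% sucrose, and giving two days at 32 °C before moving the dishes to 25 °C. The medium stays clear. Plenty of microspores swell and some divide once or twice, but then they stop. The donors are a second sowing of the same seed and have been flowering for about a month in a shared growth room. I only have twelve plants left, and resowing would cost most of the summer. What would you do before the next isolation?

My best bet is ageing donors, possibly also too warm, followed by a shift in bud stage, then incubator or medium trouble.

1. Remove pods and open flowers, cut eight plants back to healthy side shoots, and feed. Move them to about 15/10 °C day/night, expecting fresh buds in two to four weeks.
2. Using the other four, stain buds in 0.5 mm classes from 2 to 4.5 mm with DAPI. Choose late uninucleate to earliest binucleate microspores, since older ones inhibit embryo development.
3. Log the incubator's actual temperature and make fresh NLN.
4. Plate at 40,000 per mL, comparing old and new medium, and refresh half the dishes after heat shock. If only regrowth responds, it was the donors.

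Sow backups today anyway. Even five embryos per bud from 200 buds should give roughly your 200 lines.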